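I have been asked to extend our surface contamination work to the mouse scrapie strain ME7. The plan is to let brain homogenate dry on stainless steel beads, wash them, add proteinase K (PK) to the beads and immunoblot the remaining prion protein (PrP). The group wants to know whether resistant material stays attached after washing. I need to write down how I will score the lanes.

I should score by what persists on infected beads and vanishes from identically handled uninfected ones, without demanding a drop in size. My habit is to look for a core about 6–8 kDa smaller. But RML6 air-dried on 316L steel, digested there and detected with POM1, leaves weaker bands at the original positions, and beads coated that way transmit disease. My habit would dismiss them as a bad digest.

ME7 could go either way. The persistence rule separates infected from uninfected beads with RML6, though it lacks a formal comparison with scoring by size.

So my first blot, under our usual containment, needs both bead sets and both free homogenates, each with and without PK. Uninfected beads must give a strong signal that PK removes, and free ME7 must shift. If either digest fails, I will adjust it and repeat. If the ME7 beads are blank, I will check coating and recovery. Otherwise I will count their surviving bands, shifted or unshifted, and keep uninfected beads in every later run.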